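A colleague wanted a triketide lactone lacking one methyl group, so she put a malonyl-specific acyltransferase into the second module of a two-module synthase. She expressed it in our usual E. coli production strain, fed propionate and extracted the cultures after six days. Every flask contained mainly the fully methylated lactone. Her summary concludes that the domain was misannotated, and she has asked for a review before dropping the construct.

A mixture like this forms as two extender units compete for one module. Roughly, desmethyl/methyl = S × [malonyl-CoA]/[methylmalonyl-CoA], where S is the module's selectivity. Her feed raises methylmalonyl-CoA, whereas malonyl-CoA is tightly regulated, spent on fatty acids and depleted in stationary phase. A correctly annotated domain could therefore give exactly her result, and the summary should say "undetermined".

She should equip the strain with the Rhizobium trifolii malonate importer MatC and malonyl-CoA ligase MatB. She should then grow the old and new strains, each with and without 20 mM neutralized sodium malonate at induction. All flasks still need 20 mM propionate for the rest of the synthase.

The revised report should give both titres and their molar ratio. A rise in desmethyl titre that depends on the genes and the malonate would show that supply was limiting. The ratio can move more than a hundredfold, although evidence across domains is thin. If hers barely moves, she should confirm by LC-MS that malonyl-CoA increased before questioning annotation, folding or ketosynthase gatekeeping.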